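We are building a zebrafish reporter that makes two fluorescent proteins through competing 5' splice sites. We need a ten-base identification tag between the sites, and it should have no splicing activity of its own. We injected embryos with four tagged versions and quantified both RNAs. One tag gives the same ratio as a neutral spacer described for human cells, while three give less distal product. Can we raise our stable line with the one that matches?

Please hold off, because the matching tag may be the active one. A spacer selected for lacking exonic enhancers and silencers can harbor an intronic element that suppresses the proximal site. Your tag would then share its bias. Human results are a weak guide to fish, so find the baseline in embryos.

Scan the spacer, tags and new controls, including junctions, for both exonic classes and all variants of conserved intronic motifs. Then inject six to nine unrelated ten-base controls beside your tags in three independent batches. Their diversity is your main protection, as an insert can be active without any recognizable motif.

Score distal / (distal + proximal). Set aside, and document, controls that carry a motif and move as it predicts. Leave other outliers visible. Compare each tag with the remaining average by t test at p below 0.01, then with the most suppressive retained control.

Choose a motif-free tag near the middle of the control range. A nonsignificant test alone does not show that it is inert.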